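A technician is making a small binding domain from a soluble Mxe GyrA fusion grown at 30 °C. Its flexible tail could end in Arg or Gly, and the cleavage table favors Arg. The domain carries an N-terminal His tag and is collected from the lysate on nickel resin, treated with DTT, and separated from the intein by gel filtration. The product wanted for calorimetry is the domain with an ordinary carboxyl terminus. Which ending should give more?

Suppose the cells make E moles of fusion, and a fraction h hydrolyzes before harvest. The lysate then holds Eh of free domain and E(1 − h) of fusion. Thiol cleaves a fraction t of the latter.

If the aim were ligation with efficiency L, only thioester would count:

Y = E(1 − h)tL.

For Arg, Lys or Gln, h can approach one half. Gly, with small h and adequate release in 200 mM MESNA, would then be the first choice, subject to a pilot gel because laboratories' findings differ.

Here, however, the desired product is the free acid. Hydrolysis makes exactly that, and nickel captures it along with the fusion. Provided the free domain is stable, both routes count:

Y = Eh + E(1 − h)t = E[1 − (1 − h)(1 − t)].

Yield now rises with both h and t, so the table's advice holds. Choose Arg, cleave with DTT, allow the unstable DTT thioester to hydrolyze, and remove the intein. Confirm the free acid by mass.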